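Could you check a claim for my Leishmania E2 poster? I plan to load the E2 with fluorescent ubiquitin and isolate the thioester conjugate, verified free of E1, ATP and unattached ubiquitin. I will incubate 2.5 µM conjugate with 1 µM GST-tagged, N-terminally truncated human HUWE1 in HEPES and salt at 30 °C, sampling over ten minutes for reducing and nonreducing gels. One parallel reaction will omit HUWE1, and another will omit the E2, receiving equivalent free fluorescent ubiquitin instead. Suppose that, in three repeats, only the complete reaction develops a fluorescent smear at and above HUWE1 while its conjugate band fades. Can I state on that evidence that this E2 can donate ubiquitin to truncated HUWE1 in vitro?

A fading conjugate band would mean little alone, since thioesters hydrolyse and an E2 can discharge onto its own lysines. But the reaction without HUWE1 contains the same conjugate preparation for the same ten minutes. If the smear were simply aggregated conjugate or chains made by the E2 unaided, I would expect it there too.

Could the HUWE1 preparation supply another route? Free fluorescent ubiquitin gives no smear with it, which argues against dye sticking or ubiquitin binding noncovalently. That control lacks activated ubiquitin as well as the E2, so I should consider a contaminating enzyme. However, with E1 and ATP absent, released ubiquitin cannot be reactivated. The only activated ubiquitin in the tube starts on the Leishmania E2, which makes it the donor.

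Next I wonder about the acceptor. Fluorescence beginning at HUWE1 and extending upwards is what autoubiquitination should produce, and a 2.5-fold excess of conjugate allows several additions to some molecules. The paired gels will distinguish reducible thioesters from stable linkages. Some ubiquitin could end up on GST, but that is part of the construct being tested, and naming the tag covers it. A catalytic cysteine mutant would matter for asserting the exact transfer route, which this sentence does not do.

Truncation and the pairing of a parasite E2 with a human ligase would limit conclusions about full-length HUWE1 or partnership during infection. The claim already confines itself to a truncated protein in vitro, and three consistent repeats are adequate for a qualitative statement.

Yes, I would be confident making the claim on that result. State that this E2 can donate ubiquitin to GST-tagged, N-terminally truncated human HUWE1 in vitro. The planned controls support it.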